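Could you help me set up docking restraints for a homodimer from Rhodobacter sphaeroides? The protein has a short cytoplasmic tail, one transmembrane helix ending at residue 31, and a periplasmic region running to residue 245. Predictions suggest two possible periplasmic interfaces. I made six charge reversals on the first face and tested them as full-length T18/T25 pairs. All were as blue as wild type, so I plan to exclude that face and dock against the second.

Your fusions still carry their transmembrane helix, so those blue spots cannot exclude the first face. Anchored proteins can give full signal despite a damaged interface, perhaps through membrane crowding or bridging by other proteins.

Before docking, reclone residues 32–245 behind T18 and T25 without a signal peptide, so that the domain remains cytoplasmic. Put each reversal in both plasmids, and add substitutions on the second face. Once wild type clearly exceeds empty vectors, compare everything overnight at 30°C on 40 µg/mL X-gal with 100 µM IPTG. Blot the negatives for degradation.

Take provisional restraints from stable mutants that lose signal, whatever their full-length color. Because experience with this approach is limited, test the resulting model by bismaleimidoethane crosslinking of intact protein in cells. Use a lone cysteine within about 8 Å of its counterpart, plus a distant control site.

If the wild-type domain is silent, needs periplasmic disulfides or cofactors, or depends on the helix to associate, derive your restraints from crosslinking instead.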